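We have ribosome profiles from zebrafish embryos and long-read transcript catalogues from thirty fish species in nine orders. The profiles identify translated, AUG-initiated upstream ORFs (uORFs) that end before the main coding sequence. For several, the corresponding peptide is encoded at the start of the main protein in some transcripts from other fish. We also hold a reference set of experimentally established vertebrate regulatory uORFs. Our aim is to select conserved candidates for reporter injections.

Long-read catalogues sample alternative isoforms, and splicing can join a genuine regulatory uORF to its main ORF. In plants, such fusions can reach about a quarter of homologous transcripts across distant lineages. Excluding every candidate with a distant fusion would therefore risk discarding regulators.

We will collect transcripts matching both ORFs, with the main match in frame within the largest ORF. A transcript will count as fused when its uORF match falls inside that ORF in any frame, and as separate otherwise. For families with at least ten transcripts, we will compute fused / (fused + separate).

Crucially, we will score the established regulators first and fix a cutoff that retains them. The plant value of 0.3 has no measured error rates and may not transfer to fish or long reads.

Candidates below our cutoff must show peptide conservation in at least three orders and median pairwise Ka/Ks below 0.5, using one sequence per order. Those near the cutoff or with widespread fusions will be labelled ambiguous and remain eligible for injection. Passing will not be reported as proof of function.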